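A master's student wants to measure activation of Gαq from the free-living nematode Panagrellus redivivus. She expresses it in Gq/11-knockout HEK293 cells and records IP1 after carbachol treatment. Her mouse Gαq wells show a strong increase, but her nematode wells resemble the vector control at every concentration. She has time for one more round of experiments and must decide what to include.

Question 1: What should she transfect next?

She should combine Gαq (3 µg), RIC-8A (2 µg), M3 (0.6 µg) and empty vector (2.4 µg) per 10 cm dish.

Question 2: Why not try the chaperone first and the receptor afterward?

Two additions can be jointly necessary although each does nothing detectable alone. Separate failures would wrongly rule out both.

Question 3: Is success guaranteed?

No, the evidence is limited and varies among laboratories. She should check dose responses with both, one or neither addition against matching controls without Gαq.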